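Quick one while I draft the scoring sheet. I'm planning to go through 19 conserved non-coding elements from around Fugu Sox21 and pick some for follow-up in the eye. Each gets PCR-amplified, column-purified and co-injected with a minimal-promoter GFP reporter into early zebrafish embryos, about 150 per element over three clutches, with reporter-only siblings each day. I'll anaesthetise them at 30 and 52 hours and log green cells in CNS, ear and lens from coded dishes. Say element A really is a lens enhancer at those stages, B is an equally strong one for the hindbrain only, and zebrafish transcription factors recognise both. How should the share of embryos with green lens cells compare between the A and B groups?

Co-injected fragments tend to join the reporter in concatemers, placing the element near the minimal promoter. This DNA is inherited unevenly, so a cell turns green when it both receives enough of it and contains the factors that activate the element. A and B should reach lens precursors about equally often, but only A will be activated there.

The main concern is that transient, high-copy DNA outside its normal chromatin setting can express in the wrong tissue, making B resemble a lens enhancer. To erase the difference, however, stray lens expression would have to be about as frequent as expression driven by a real lens enhancer. That is unlikely, since a minimal promoter is weak, B has no lens activity, and the reporter-only siblings measure the leak. Mosaicism mainly causes missed positives, because many A embryos will have no suitable DNA in their small lens lineage. It lowers the percentage without favouring B.

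Green cells in the overlying skin or neighbouring retina could also be mistaken for lens cells. The lens is a distinct structure at both 30 and 52 hours, however, so focusing through it should limit this to occasional errors.

The A group should therefore have a clearly higher share of embryos with green lens cells, although these may still be a minority. B should sit at or near the reporter-only level in the lens while showing hindbrain expression. Recording lens-positive embryos out of all those scored at each stage, alongside the number with any GFP, is a sound basis for choosing elements.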